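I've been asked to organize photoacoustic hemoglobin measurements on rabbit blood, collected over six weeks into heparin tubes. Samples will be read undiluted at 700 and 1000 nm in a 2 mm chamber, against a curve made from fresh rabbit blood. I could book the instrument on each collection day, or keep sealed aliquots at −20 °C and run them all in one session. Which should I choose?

One session would be convenient, and nothing escapes a sealed tube. But storage would change the samples' microscopic structure while my calibration keeps the original one. When a pigment leaves tightly packed particles, I can't count on the same signal from the same quantity. The suspension scatters less, which may alter how much light energy is deposited near the surface, though nobody has settled that explanation.

Freezing without a cryoprotectant will rupture most of the red cells. I'd be reading something close to lysate against a curve for intact blood, and would probably make healthy rabbits look anemic. I can't calculate a correction, since the known relationship covers human cells only up to 30% lysis.

Within that range, apparent total hemoglobin falls roughly in proportion to the fraction lysed, even though all the hemoglobin remains. The near-infrared amplitude is effectively following intact-cell hematocrit. So I'll book each collection day, keep the chamber geometry fixed, and normalize for fluence and gain. I'll spin a capillary from each sample to record hematocrit and look for red plasma. On the first day I'll also measure blood mixed with 0, 15 and 30% of its own lysate, with totals confirmed chemically, which should show how much accidental damage matters in rabbit samples.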